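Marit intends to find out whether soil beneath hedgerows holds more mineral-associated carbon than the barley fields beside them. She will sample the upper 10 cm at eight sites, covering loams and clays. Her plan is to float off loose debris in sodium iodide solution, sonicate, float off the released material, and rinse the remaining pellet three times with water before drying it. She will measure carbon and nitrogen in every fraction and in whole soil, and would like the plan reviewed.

A mineral-associated carbon value comes from two measurements on the pellet, its mass and its carbon concentration. Whatever leaves in the rinse water appears in neither. In topsoils like these, three rinses carry away about a tenth of total soil organic carbon. Some soils lose almost none and others about a fifth, so treating hedge and field samples identically does not protect Marit's comparison.

I recommend these steps instead.

1. Analyse the iodide powder for carbon and nitrogen, because residue will remain in the pellet. Ask the operator whether the analyser can accept it.
2. Record each starting dry soil mass and separate as planned. Use iodide for every site, since at the same sonication energy it gives less intra-aggregate and more mineral-associated carbon than polytungstate does.
3. Draw the liquid off the pellet and omit the rinses. Dry, weigh and homogenise the pellet with its salt.
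4. If carbonates are present, remove them by acid fumigation in a fume hood, then measure carbon.
5. Calculate each pool as concentration × fraction mass ÷ starting dry soil mass. Use the salty pellet's full mass. The salt lowers the concentration and raises the mass by the same factor, so it cancels.
6. Divide the summed pools by whole-soil organic carbon to get recovery, which will still be somewhat incomplete.
7. Work out nitrogen recovery separately. Even nitrogen-free iodide recovers only about half to four-fifths of soil nitrogen, rinsed or not, and nobody knows why.

Should Marit want to keep rinsing, she must first compare carbon recovery in rinsed and unrinsed replicates and rule out a loss that matters for each soil. A nonsignificant result is not enough, as a few replicates can miss a loss of a tenth. Without that evidence, she should measure carbon unrinsed and wash a separate portion for any analysis needing salt-free material.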